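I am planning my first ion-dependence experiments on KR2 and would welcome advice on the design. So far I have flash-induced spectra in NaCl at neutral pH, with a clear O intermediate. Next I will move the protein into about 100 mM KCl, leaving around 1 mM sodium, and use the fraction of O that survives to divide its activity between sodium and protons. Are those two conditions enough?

You need a third, because KR2 weakly pumps potassium, which can generate O that you would miscount as sodium activity. Make a potassium-free buffer using non-transported N-methyl-D-glucamine, with residual sodium, pH and ionic strength matching the KCl sample. Expect almost no O there, and credit the surplus in KCl to potassium. Published findings conflict, so verify this with a potassium titration at unchanged sodium. Finally, measure transport by voltage clamp with different intracellular solutions. The O signal can shrink without pumping changing, so the missing fraction cannot be counted as proton transport.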